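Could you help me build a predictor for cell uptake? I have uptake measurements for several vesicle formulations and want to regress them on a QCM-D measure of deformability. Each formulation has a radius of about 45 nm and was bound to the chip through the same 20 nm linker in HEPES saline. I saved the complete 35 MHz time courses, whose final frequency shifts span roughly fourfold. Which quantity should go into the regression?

Your curves come from vesicles collecting above the chip and disturbing each other's flow, even at sparse coverage. Frequency counts them proportionally, but ΔD ≈ a|Δf|^0.85. An ordinary ΔD/|Δf| ratio, or its extrapolated intercept, would carry roughly 20% of loading bias into your regression.

Use a as the predictor. Zero both channels just before capture, bin the rising portion above noise, and confirm a common log-log slope near 0.85. Then calculate ln a = mean(ln ΔD − 0.85 ln |Δf|). Treat it as an empirical dissipation index, since it is not an elastic modulus.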